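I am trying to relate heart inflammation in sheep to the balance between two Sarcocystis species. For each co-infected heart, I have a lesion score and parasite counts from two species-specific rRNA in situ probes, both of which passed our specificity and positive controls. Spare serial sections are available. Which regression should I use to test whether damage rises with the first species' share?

Your counts arise from both parasite abundance and labelling success, and well-controlled probes can still miss parasites in some co-infected hearts. A trend could therefore reflect staining. Before modelling, hybridize a neighbouring section of every heart with a genus-wide probe. Compare its density G with your summed species densities, A + B. Where the sum is short beyond sampling variation, record 1 − (A + B)/G as unassigned and treat the share as the interval A/G to 1 − B/G. This presumes even genus detection and no third species. Then fit an ordinal regression, trusting only trends that hold throughout those intervals.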